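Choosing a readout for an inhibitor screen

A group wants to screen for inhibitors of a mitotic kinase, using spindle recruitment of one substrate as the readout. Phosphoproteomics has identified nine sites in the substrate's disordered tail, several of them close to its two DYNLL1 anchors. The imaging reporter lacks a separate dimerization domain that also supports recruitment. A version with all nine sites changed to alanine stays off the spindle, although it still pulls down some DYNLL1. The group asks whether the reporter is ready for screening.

The screen will work only if recruitment depends on phosphorylation, and the nine-alanine mutant does not establish that. DYNLL1 grips about eight residues, so replacing a serine as far as five residues before its three-residue anchor can weaken binding. Modest losses at two motifs accumulate. Without the dimerization domain, the remaining binding may be too weak for recruitment. The mutant could thus fail even though a perfect kinase inhibitor would leave the reporter in place.

Validate the readout in five steps.

1. Define both binding footprints. Unless a structure gives the boundaries, include the anchor, at least five residues upstream of its start, a short downstream margin, and any doubtful positions.
2. Rebuild the main mutant with alanines only at sites beyond those boundaries. This is the decisive change. Leave the footprints entirely native, since conservative replacements and changes to kinase-recognition residues may also disturb contact.
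3. Mutate the protected sites in a separate series, individually and in combination. A construct testing one motif must leave the other motif's flanks untouched.
4. Quantify binding and recruitment alongside the parent and an anchor-disabled control. Score recruitment without the dimerization domain, and take partial binding losses seriously.
5. Compare binding before and after kinase activation. Unchanged binding suggests that the substitutions themselves cause the defect. Support for this mechanism comes from one protein pair and is indirect, so check it with unphosphorylated wild-type and mutant fragments, which have no phosphate to lose.

If the rebuilt mutant loses recruitment while retaining full binding, phosphorylation becomes a credible explanation, and a pilot with kinase depletion is worthwhile. If it is recruited normally, the removed sites are unnecessary for this readout, and the protected sites remain an open question. Wherever recruitment and binding decline together, obtain independent evidence of a need for phosphate before committing the compound library.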